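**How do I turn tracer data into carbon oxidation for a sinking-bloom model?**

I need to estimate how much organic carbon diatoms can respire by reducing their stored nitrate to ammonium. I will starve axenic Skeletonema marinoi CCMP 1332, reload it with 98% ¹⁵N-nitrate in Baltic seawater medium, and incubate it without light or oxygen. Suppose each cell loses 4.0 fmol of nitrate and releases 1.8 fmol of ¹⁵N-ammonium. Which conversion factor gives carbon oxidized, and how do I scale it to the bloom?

**Best answer:** Use two moles of carbon per mole of ammonium. Reducing nitrate to ammonium takes eight electrons, and oxidizing carbohydrate carbon to CO₂ supplies four. The bigger issue is which ammonium figure you multiply.

In this strain and medium, starving and reloading can leave only about half of the stored nitrate labeled. The unlabeled part accepts electrons too, but its ammonium is absent from your 1.8 fmol. Using that number directly could halve the respiration in your model. Get the full amount as follows.

1. Once loading ends, remove outside tracer by washing with nitrate-free NaCl solution of the same salinity. Collect three time-zero samples, centrifuge them and store the pellets at -20°C.
2. Quantify all the stored nitrate with a NOx analyzer and its ¹⁵N portion with the cadmium/sulfamic acid assay.
3. Take f as the ¹⁵N portion divided by the total. Repeat this whenever you load a new culture.
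4. Measure the store and its products through the incubation in triplicate. Check that the cells do not top up their store, since you are treating f as fixed.
5. Divide the label in each product by f and compare the sum with nitrate lost. In dark, anoxic cultures, this brings the budget close to balance.
6. Multiply the corrected ammonium by two for carbon oxidized per cell.

For illustration, an f of 0.50 would turn your 1.8 fmol into 3.6 fmol of ammonium, or 90% of the nitrate consumed. Carbon oxidation would be 7.2 fmol per cell, twice the uncorrected estimate.

Don't rely on longer starvation as a shortcut. It is untested, and it would not remove any unlabeled nitrate that enters during reloading.

Enter 2 × (¹⁵N-ammonium per cell)/f in the model, using your measured f, and multiply by the number of cells sinking into anoxic water per square meter per day.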